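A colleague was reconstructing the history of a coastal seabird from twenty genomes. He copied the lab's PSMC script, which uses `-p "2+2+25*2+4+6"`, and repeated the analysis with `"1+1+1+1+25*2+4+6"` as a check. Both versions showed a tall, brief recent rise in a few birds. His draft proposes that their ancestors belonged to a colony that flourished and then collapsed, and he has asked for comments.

The check cannot support that conclusion, because both runs split the first time interval. Splitting is known as a remedy for false peaks, but it can also introduce them, so the two runs may share an artifact.

Add `"4+25*2+4+6"` for all twenty birds, with everything else unchanged, and overlay each bird's three curves. A peak confined to one interval that vanishes under any pattern is probably spurious. Give each bird the pattern that minimizes such peaks. Do not simply move the whole set to the unsplit version, since birds that look clean now may owe that to splitting. Broad rises should not count against a pattern, and a narrow peak that persists throughout leaves its period unresolved.

Confirm that the deep history is stable and that colony mates resemble each other, then bootstrap the selections. The revision should state the rule, list each bird's pattern and include the other curves in a supplement. Any claimed contrast between birds must also hold under one common pattern. Smoothness does not prove accuracy, so compare the younger portion with SMC++.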